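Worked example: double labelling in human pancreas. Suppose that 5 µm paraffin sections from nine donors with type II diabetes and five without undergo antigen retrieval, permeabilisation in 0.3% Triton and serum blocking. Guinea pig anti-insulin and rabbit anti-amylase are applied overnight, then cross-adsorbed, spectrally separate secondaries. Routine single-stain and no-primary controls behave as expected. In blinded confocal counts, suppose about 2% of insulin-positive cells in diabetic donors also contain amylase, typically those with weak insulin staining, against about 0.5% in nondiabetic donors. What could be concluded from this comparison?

The double-labelled cells stain weakly for insulin, so could they be acinar cells carrying spurious signal? That would require bleed-through, secondary cross-reaction or autofluorescence, which the single-stain and no-primary controls argue against. Confocal sectioning limits overlap between neighbouring cells, and any remaining background would have to favour diabetic tissue fourfold despite shared staining and blinded counting. Weak staining is also expected of β-cells that have lost insulin stores, so artefact is an unlikely explanation.

Provided the difference holds across donors, cells containing both insulin and amylase are about four times as frequent among insulin-positive cells in type II diabetes. This fits altered cell identity, although fixed sections cannot reveal which cell type they began as.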